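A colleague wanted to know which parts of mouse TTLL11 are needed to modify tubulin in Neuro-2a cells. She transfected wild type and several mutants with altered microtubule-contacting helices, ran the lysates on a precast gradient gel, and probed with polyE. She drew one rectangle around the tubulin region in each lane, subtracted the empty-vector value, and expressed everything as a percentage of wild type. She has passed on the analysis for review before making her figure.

These percentages cannot yet be attributed to tubulin. PolyE binds glutamate chains on other proteins too, and in HEK293T cells TTLL11 modifies an unknown one lying between the α and β subunits. That band survives mutations that disrupt microtubule binding. If Neuro-2a cells have it, her rectangle will understate the very defects she is looking for. Her subtraction does not help, because the transfected enzyme generates the band. The evidence is qualitative and comes from another cell type, so she needs to establish her own pattern.

She should first add a catalytically dead control and a binding-defective control, using the mouse equivalents of E441G and I594W. A dilution series of wild-type lysate will identify a load that responds linearly.

The gradient gel should be replaced with 10% acrylamide (74:1 acrylamide:bis) containing 375 mM Tris, pH 9, and 0.1% SDS such as Sigma L5750. The running buffer is 50 mM Tris, 384 mM glycine and 0.1% SDS, and 80 minutes at 150 V is a reasonable start. She should keep polyE, as GT335 may miss the activity.

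Above all, she must identify each subunit with its own antibody, preferably in another channel of the polyE blot. Lying just beneath α does not make a band β. Both subunits and anything between them get separate rectangles, and overlap calls for a lighter load or longer run.

With R defined as β polyE over total tubulin, she can plot (R_mutant − R_empty)/(R_wild-type − R_empty) for similarly expressed constructs, showing any intervening band separately. Tyrosinated α is a poor substrate, though VASH2/SVBP coexpression can strengthen its signal.

If the binding control retains an intervening band as β fades, the same problem applies to her cells. Mutants sharing that pattern probably recognise microtubules poorly, while loss of every band points to catalysis, folding or expression. Her central claims should then be tested with purified components.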